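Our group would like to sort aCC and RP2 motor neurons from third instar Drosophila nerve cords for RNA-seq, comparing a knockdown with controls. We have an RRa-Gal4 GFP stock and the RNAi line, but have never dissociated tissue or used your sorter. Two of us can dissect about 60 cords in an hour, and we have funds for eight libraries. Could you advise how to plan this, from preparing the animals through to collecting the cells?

Settle the cross first. A simple outcross leaves one copy of RRa-Gal4 GFP, which may label only aCC in third instars, so your libraries could miss RP2. This varies between labs, so compare one-copy and two-copy larvae for GFP in RP2, just posterior to aCC, and its terminals on muscles 2, 9 and 10.

Unless one copy labels RP2 well, build the driver into both the RNAi line and a background-matched control RNAi, then cross each to homozygous driver virgins, selecting against any balancers with larval markers. Use timed egg lays at 25°C, and check GFP and knockdown in both neurons in third instars.

Plan on four knockdown and four control libraries, each from an independent collection, using a low-input method such as Smart-seq2. With both neurons labeled, expect at most about 40 target cells per cord, so 60 cords might yield a few hundred after losses. GFP will pool aCC with RP2. Process both genotypes each day, alternating their order.

Dissect for no more than an hour into cold Schneider's medium, removing the brain lobes and discs. As a starting point, digest in 1 mg/ml each of collagenase and papain for 30 to 45 minutes at 25°C. Wash, triturate gently with coated tips, and filter through 35 to 40 µm mesh into PBS with 0.1% BSA. Add DAPI to exclude dead cells.

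Request a 100 µm nozzle at about 20 psi, and bring GFP-negative cords for gating. Sort equal numbers, perhaps 200 cells, directly into lysis buffer with RNase inhibitor, then spin and freeze on dry ice.

Book a pilot sort before spending any libraries, checking yield, cell appearance and enrichment of eve and VGlut over repo by qPCR. If recovery is poor, handpicking 50 fluorescent cells per sample is a good fallback.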